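The method I've been reading is meant to make a cell-free reaction depend on a kinase that it synthesizes for itself. Leaving out the purified kinase isn't enough, because other components bring in the same activity. The dependence stays obscured until a contaminated chaperone is omitted and the rest are cleaned. So starting materials can quietly provide what a system is supposed to make.

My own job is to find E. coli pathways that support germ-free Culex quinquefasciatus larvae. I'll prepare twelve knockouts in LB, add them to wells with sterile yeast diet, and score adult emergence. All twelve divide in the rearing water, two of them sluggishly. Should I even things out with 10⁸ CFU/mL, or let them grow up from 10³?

I too want something made on site, and could obscure its value by importing it. My contaminated component would be the inoculum, full of LB-derived nutrients that larvae can digest. In Aedes aegypti, the heavy dose can wholly conceal defects, probably this way. For Culex I can only suspect similar false negatives.

Unlike the chaperone, my bacteria can't be omitted, but I can bring in very few. I'll start at 10³ CFU/mL, provided a wild-type pilot develops reliably. Counts from water and washed larvae will tell me whether the sluggish strains establish. I'll also run 10⁸ as a rescue arm: if masking occurs here, some defects seen despite normal counts should vanish there.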